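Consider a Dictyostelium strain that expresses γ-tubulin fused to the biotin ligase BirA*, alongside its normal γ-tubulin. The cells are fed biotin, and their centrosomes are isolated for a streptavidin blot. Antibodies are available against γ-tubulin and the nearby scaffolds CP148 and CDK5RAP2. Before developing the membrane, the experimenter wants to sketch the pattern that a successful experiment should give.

A sketch based on distance would wrongly make the fusion darkest. Roughly, signal ≈ amount near the ligase × proximity factor × ability to accept biotin, and Dictyostelium γ-tubulin accepts biotin poorly. Draw strong scaffold bands, a weak fusion band, and little or nothing for untagged γ-tubulin. The evidence supports this order but no ratios.

Judge success by correct localization and neighbor labeling above a ligase-only control. Whenever an expected partner is missing, make it the bait. If it labels its neighbors strongly and itself weakly, it is probably a poor substrate too.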